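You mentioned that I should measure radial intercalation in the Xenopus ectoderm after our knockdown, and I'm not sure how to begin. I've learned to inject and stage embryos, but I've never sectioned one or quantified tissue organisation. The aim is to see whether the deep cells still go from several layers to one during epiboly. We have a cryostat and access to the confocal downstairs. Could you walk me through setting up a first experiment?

Start by fixing control and knockdown embryos before and during gastrulation, then counting cell layers in sections of the blastocoel roof. Normally, about two to three deep layers thin to one, beneath a single superficial layer. Assuming you use X. laevis, I'd do this:

1. Inject both cells animally at the two-cell stage, including a fixable fluorescent dextran as a tracer. Raise control-injected and uninjected siblings alongside.
2. Collect about 15 per group at stages 9, 10.5 and 11.5. Stage by the siblings, because the knockdown may alter the blastopore.
3. Fix in MEMFA for two hours at room temperature, then wash in PBS. Avoid methanol, which ruins phalloidin staining.
4. Soak overnight in 15% fish gelatin with 15% sucrose, embed in fresh mixture and freeze on dry ice. Sinking in 30% sucrose and embedding in OCT also works, though yolky tissue crumbles more readily.
5. Cut 12 to 16 µm sections along the animal-vegetal axis at around minus 20°C, onto charged slides. Keep the central ones, since glancing cuts exaggerate thickness.
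6. Permeabilise in 0.1% Triton, then stain with fluorescent phalloidin and DAPI for an hour to show outlines and nuclei. Wash, mount and image at 20x.
7. With filenames blinded, count deep layers and measure thickness at five evenly spaced positions in tracer-positive roof, using three sections per embryo. Average to one value per embryo, and build up to ten embryos per group and stage from each of three clutches.

A roof that starts out normal but stays multilayered supports an intercalation defect. Add stage 12 to check for delay, and compare cell sizes, since unusually large cells suggest a division problem.

Practise on spare embryos first, because the thin roof collapses easily. If sections keep tearing, halve fixed embryos through the animal pole with a razor blade, stain overnight and image the cut face against a coverslip. That is often enough for counting layers.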